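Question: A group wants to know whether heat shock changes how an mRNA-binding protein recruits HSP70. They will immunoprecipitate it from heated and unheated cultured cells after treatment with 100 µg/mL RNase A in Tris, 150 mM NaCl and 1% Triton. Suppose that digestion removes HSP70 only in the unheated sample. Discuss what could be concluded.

Model answer: The comparison assumes that a reagent penetrates two differently prepared materials equally. Where one is denser, less of it may be attacked, and a physical difference masquerades as a difference in composition. Thus clumped cellulose can yield less glucose than fine powder in acid analysis, probably because acid enters the clumps slowly.

If heat compacts the ribonucleoprotein particles, RNase might miss their RNA. The group would then announce a switch to protein-mediated recruitment although RNA bridges both complexes. Such an effect of heat is conjecture, but some particles do resist this dose at 150 mM NaCl, apparently through shielding.

Only RNA dependence in unheated cells would be established. The heated lysate should be digested at 150, 450 and 600 mM NaCl, with a matched no-RNase tube for each, and HSP70 normalised to bait. RNase-specific release at high salt would indicate a protected bridge. Persistence throughout would support protein-mediated recruitment, while loss caused by salt alone would say nothing about RNA.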